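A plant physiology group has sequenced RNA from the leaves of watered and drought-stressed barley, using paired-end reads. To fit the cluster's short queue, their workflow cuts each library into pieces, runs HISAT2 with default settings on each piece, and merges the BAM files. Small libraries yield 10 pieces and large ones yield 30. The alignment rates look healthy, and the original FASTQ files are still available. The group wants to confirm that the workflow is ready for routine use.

A healthy alignment rate cannot validate this workflow. HISAT2 reuses splice sites found in earlier reads, so each piece is aligned with its own set of learned junctions. These junctions appear mainly to reveal additional placements for a read rather than to break ties. A process that sees fewer reads misses some alternatives, and it reports otherwise multimapped reads as unique. Those reads count as aligned either way.

Assess the effect as follows.

1. Count the independent HISAT2 processes per library, remembering that one node may run several.
2. Where possible, use a few multithreaded processes, such as one per processor socket, and split all libraries consistently.
3. Align one representative library unsplit and at the smallest and largest piece counts in use, here 10 and 30.
4. For unique reads and secondary alignments, calculate the relative change as 100 × (merged − unsplit) / unsplit. This is the most informative comparison.
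5. Match unique reads between runs by name and mate, count those whose chromosome or position differs, and compare mismatch rates.
6. Investigate shifts that are reversed or much larger than those described below.

At this degree of splitting, expect roughly a tenth fewer secondary alignments and 1–2% more unique reads, while alignment rate rises by less than 0.1 percentage point. Do not scale linearly, since tripling the pieces should fall well short of tripling the shifts. The extra unique reads are no evidence of better accuracy. Nearly all come from the multimapped pool, mismatches may rise slightly, and a fraction of a percent of unique reads may move.

These sizes rest on limited human evidence, and the mechanism is inferred. Depth, read length and annotation may change them, so the barley comparison should decide. Using `--no-temp-splicesite` with a shared junction list in both split and unsplit runs should remove the cause, but this remedy is untested and needs the same check.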